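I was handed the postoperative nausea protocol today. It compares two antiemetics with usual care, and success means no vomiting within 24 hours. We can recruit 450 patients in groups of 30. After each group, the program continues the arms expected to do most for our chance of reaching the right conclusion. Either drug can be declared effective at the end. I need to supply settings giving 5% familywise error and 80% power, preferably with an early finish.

My first instinct is to borrow the fixed design's error rate and go straight to tuning the stopping threshold. But expected-loss dropping can push error over target before any early stopping is added. A drug that starts luckily may stop recruiting and keep its flattering estimate. That explanation is probable rather than tested, so I will look at arm sizes in the simulated false positives.

I need to settle the first look first. I will confirm that a single stage of 450 has enough power and some type I error to spare. Then I will turn on dropping, hold the total at 450 and make all three arms equally effective. I will try initial stages of 30, 60, 90 and upward until familywise error is 5% or less.

Next I will check power, saving each stage's gain and best decision under both scenarios. Only then will I replay the runs across stopping thresholds, each a stage's cost divided by the loss from a wrong decision. The largest that meets both targets goes forward to validation with new seeds.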